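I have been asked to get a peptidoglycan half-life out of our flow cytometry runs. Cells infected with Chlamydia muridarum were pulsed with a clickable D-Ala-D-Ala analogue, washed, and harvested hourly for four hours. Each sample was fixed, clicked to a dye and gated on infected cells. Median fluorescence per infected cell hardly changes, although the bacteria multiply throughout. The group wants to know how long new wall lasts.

Most people would fit an exponential to those medians and report a very long half-life. Before I do that, I need to know whether washing ended the labeling. Free or precursor-bound probe can stay inside and keep entering the wall. Label then follows dL/dt = I − kL, with incorporation I and turnover constant k, and can sit near I/k however fast the wall is replaced. In Chlamydia, that could make my answer roughly tenfold too slow. Excess unlabeled D-Ala-D-Ala may barely help, so I need to stop incorporation.

1. I will give the reversible MreB inhibitor MP265 at 125 µM together with the probe and confirm that it prevents labeling in this species. I cannot use β-lactams, which permit incorporation, or D-cycloserine, which increases it.
2. I will pulse, wash, and chase in inhibitor, vehicle or excess D-Ala-D-Ala, fixing at 0, 5, 15, 30, 45 and 60 minutes, then hourly. The inhibitor must stay present while I harvest the blocked samples.
3. In spare wells, I will remove the inhibitor after an hour and fix after 30 and 60 minutes in probe-free medium. Returning signal would reveal a reservoir in active bacteria, and stronger recovery with D-cycloserine would support that.
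4. I will take fluorescence pulse area per infected cell, subtract the no-probe background, and fit the blocked series to L(t) = A·exp(−kt) + C. The half-life is ln(2)/k.
5. I will exclude lysis and cell loss with a bacterial counterstain and a viability assay, then repeat with 75 µM A22, which is more toxic.

My report will call k label loss during synthesis arrest, since the drug might alter degradation. Recovery will not tell me whether the probe was stored or recycled. I will call the wall stable only if its label survives a verified block.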